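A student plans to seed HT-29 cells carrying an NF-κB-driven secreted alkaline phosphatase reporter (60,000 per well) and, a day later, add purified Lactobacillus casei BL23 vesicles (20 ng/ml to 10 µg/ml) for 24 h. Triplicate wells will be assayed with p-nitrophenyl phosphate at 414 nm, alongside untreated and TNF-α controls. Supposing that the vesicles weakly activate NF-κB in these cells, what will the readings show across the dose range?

Absorbance at 414 nm should be close to the untreated value at the lowest doses and rise modestly towards 10 µg/ml, remaining well below the TNF-α control.

NF-κB activation drives production of the secreted phosphatase, which accumulates over 24 hours and converts p-nitrophenyl phosphate to yellow p-nitrophenol. Weak activation therefore gives a small, dose-dependent increase over the basal signal, perhaps distinguishable from well-to-well variation only at the higher doses. The vesicles themselves should contribute little absorbance, because even the top dose is very dilute and only a portion of the medium enters the assay. Expressed relative to untreated wells, the readings should form a shallow rising curve, which need not reach a plateau.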